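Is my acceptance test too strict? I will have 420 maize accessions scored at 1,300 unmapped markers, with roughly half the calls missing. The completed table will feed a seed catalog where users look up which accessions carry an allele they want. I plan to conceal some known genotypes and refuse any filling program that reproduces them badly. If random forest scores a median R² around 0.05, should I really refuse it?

Yes, you should. Poor recovery is a misleading reason to refuse an imputer when heavily incomplete cereal markers are being combined to predict a trait such as yield. There, random forest can outperform marker means even with a very low R², and what matters is the accuracy of the trait predictions.

Your catalog users will order seed because the table says that an accession has a certain allele. The genotype is the product, so recovery of concealed calls is the right standard. At an R² around 0.05, the filled values for a typical marker say very little about which packet to order, and success at predicting yield would not change that.

Conceal a random subset of observed calls, run the program, and calculate the squared correlation between estimates and true calls for each marker. Inspect the individual scores as well as the median, since users will search one marker at a time. Keep your acceptance test, publish the observed calls, and show the poorly recovered entries as unknown.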